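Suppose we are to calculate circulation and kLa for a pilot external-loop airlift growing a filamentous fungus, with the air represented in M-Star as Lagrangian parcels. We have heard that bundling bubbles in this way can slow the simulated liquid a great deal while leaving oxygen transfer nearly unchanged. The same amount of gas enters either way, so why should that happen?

The usual approach is to enlarge parcels until kLa starts to shift, but kLa says little about the force driving the loop. To see why, follow each output to its source.

Circulation comes from bubbles pushing liquid. If one exerts force f, then N separate bubbles exert Nf. A parcel exerts N^n × f, with n the third-law coupling exponent. The fraction delivered is therefore

(N^n × f)/(Nf) = N^(n − 1).

With the default n = 0.5 and N = 50, this is about one seventh, and the pilot loop loses roughly half its speed.

Meanwhile, kLa is kL multiplied by interfacial area per volume. The Higbie kL scarcely responds, and the area increases, probably because slower liquid retains bubbles longer. Their product gains just a few percent.

Requiring the delivered fraction to equal one gives n = 1. That restores pilot velocity, though kLa falls short by over a tenth once N reaches 300. So choose n = 1, keep N near 50, and verify each output separately against N = 1.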